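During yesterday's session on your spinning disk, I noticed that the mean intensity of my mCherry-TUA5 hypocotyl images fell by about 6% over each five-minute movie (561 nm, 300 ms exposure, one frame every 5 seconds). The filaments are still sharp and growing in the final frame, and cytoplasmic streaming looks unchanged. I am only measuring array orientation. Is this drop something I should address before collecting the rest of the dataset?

No, carry on with the same settings. A 6% drop over about 60 frames is mild photobleaching, and sharp, growing filaments with normal streaming are good signs that the cells are healthy.

Orientation measurements, such as those from FibrilTool, depend on the direction of the filaments and are barely affected by a small, even loss of brightness, so you don't need bleach correction. Keep the laser power and exposure the same across the dataset.

Do keep the time between mounting and imaging consistent, especially with dark-grown hypocotyls, because light exposure can itself reorient the arrays within tens of minutes.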